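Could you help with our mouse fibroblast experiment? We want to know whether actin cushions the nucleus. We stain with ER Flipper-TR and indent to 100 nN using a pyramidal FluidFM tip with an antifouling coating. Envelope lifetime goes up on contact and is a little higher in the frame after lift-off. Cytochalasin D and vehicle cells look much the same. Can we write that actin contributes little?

The telling detail is that lifetime climbs after your pyramid leaves. Slow relaxation cannot produce an increase. Retraction is probably stressing the membranes a second time, and coating does not prevent that. Pyramids also spread more load into the ER and can conceal actin effects, so your negative result is inconclusive.

Repeat both treatments with sharpened cylinders of similar stiffness, using a 1 µm aperture and a 50° bevel. These act more locally, and lifetime should hold steady or ease after lift-off. Look for a higher envelope lifetime with cytochalasin than with vehicle.

Standardize the hold and retraction speed, and record baseline, hold, immediate lift-off and five-minute images. Treat the envelope, ER and contact site separately, since envelope readings during indentation look alike for both shapes. Report hold minus baseline, then the first lift-off value minus the final hold value. Check the latter against untouched cells and cells kept indented for the same time.

These expectations rest on sparse evidence from human cells, so try both tips on a few fibroblasts first.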